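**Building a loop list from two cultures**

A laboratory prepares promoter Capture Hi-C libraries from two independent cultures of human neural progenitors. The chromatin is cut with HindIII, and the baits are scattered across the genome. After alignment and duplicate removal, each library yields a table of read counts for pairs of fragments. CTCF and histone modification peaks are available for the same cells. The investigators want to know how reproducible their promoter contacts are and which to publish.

Even good libraries sample ligation products so thinly that one loop is often called on different fragments. An exact intersection therefore discards many recurring contacts. Expect exact agreement below 10% for ChiCMaxima, near a fifth for CHiCAGO and up to half for GOTHiC, although the most consistent calls need not be the best. The essential remedy is the distance matching in step 4.

1. Discard trans contacts, which are too sparse, and bait-to-bait contacts, which double capture inflates.
2. In each replicate, smooth every bait's counts within 1.5 Mb by loess with span 0.05. Locate maxima in sliding windows of about 20 covered fragments. Window size is the most influential calling setting, so also try 50, which gives fewer, better-supported calls but favors short distances.
3. Retain maxima whose smoothed signal exceeds the bait's geometric mean, exp(mean(ln count)), over covered fragments in the same 30 kb distance bin.
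4. Find the distance from each call to the nearest call for that bait in the other culture. Plot the distribution and select a tolerance that takes in the concentration of short distances. Begin at 20 kb, or roughly five fragments.
5. Publish calls supported within that tolerance in both cultures. Give exact and tolerant agreement as fractions of each culture's calls. Tolerant agreement may reach a third or more, and half with deep sequencing.

These expectations rest on limited evidence, and laboratories differ, so verify the outcome. Overlay quantile-normalized, smoothed profiles to see whether unmatched calls occupy common peaks. For CTCF, H3K27ac and H3K4me1, divide the fraction of called other ends overlapping peaks by the corresponding fraction of all mappable non-bait fragments. Compare this indirect measure of accuracy with and without the tolerance.

The resulting regions are too broad to identify individual enhancers. Local maxima also carry no significance score and have unknown sensitivity, so consult a joint CHiCAGO run for important loci.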